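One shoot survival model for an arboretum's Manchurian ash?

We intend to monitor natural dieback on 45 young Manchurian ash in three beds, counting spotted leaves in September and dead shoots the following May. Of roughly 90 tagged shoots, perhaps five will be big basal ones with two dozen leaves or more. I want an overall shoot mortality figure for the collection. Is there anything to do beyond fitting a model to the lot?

On naturally infected common ash saplings, shoots with more than 20 leaves suffer less leaf necrosis and much less mortality by the next growing season than other shoots, going by a limited comparison without matching. They are usually collar sprouts on badly damaged trees, so pooling could understate those trees' damage. That pattern is untested in Manchurian ash, so record vigour without assuming that it protects.

Score tree health from the crown. In September, count total leaves, leaves with lesions and leaf scars, flagging shoots above 20 leaves as a starting cutoff. In May, score them as living, dead, or missing if girdled below the annual shoot.

Then compare flagged and ordinary shoots within the same bed and year, preferably on the same trees, and fit your model with and without the flagged ones. A persistent gap calls for separating them, and one that clearly vanishes allows pooling. With five shoots, expect too few to tell. Report both fits, along with the flagged shoots' share, necrosis and mortality.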